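A molecule can be plentiful and still escape detection when the patch that a probe needs is covered.

Inside cell nuclei, HIV capsids wear a layer of the host protein CPSF6, which keeps antibodies out and makes the capsids seem lost. Displacing that layer with a drug restores staining, although T cells also need methanol treatment, for unknown reasons.

On Western blots, a protein can supply its own cover. Subunits that stay together in detergent can hide an attached SUMO modifier, presumably within surviving structure. Lengthy incubation in concentrated loading buffer parts them and lets the antibody in.

In both, the revealing test is to remove the cover and probe again.

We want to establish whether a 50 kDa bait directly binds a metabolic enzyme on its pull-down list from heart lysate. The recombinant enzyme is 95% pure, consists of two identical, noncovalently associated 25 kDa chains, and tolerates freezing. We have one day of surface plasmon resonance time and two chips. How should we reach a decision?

This target also arrives with part of its surface occupied.

| Case | Probe | Cover | False conclusion |
|---|---|---|---|
| Capsid | Antibody | Host protein | Capsid is lost |
| Blot | Antibody | Assembled subunits | SUMO is absent |
| Enzyme | Bait | Possibly the second chain | Hit is spurious |

A homodimer can be negative in both orientations because its bait binds only the monomer, apparently where the chains meet. The evidence is thin, but the check is quick. Unlike the blot treatment, it must avoid irreversible unfolding.

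Lightly amine-couple the enzyme at low density, and test both intact orientations without acidic regeneration. If neither responds, expose the enzyme surface to 10 mM glycine for 30–60 seconds, finding the gentlest effective pH from 3 down to 2. Confirm in running buffer that the immobilized signal halves, say from 400 to 200 units. Inject bait again at 0.05–25 µM. With one site per chain, the maximum response would be 200 × 50/25, or 400 units. Keep the hit if binding follows concentration, unrelated analytes don't stick, and the bait leaves an unrelated acid-treated protein alone.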